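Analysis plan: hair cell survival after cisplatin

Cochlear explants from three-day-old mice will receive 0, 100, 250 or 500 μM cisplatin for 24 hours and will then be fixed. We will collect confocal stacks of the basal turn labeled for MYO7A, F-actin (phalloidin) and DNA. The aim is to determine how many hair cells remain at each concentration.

The primary outcome will be hair cells per 100 μm, each identified by a phalloidin-labeled bundle or cuticular plate above an intact nucleus. MYO7A positivity will not be required. At 500 μM, this marker can almost disappear from intact cells, probably because cisplatin inhibits protein synthesis, so requiring it could turn nearly complete preservation into apparent destruction. Its intensity will be reported separately. Parallel explants will spend a further 24 hours without drug. If staining returns while structural counts hold steady, we will attribute the earlier shortfall to marker loss.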